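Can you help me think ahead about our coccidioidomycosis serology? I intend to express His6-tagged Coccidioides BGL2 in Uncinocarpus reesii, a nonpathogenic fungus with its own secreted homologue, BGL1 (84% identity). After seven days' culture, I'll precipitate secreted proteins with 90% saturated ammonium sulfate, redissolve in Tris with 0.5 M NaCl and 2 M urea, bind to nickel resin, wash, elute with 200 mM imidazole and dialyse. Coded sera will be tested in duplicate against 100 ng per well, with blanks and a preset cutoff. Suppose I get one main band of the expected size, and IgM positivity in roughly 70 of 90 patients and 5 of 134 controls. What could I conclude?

My first thought is about what else could end up in that band. Ammonium sulfate at 90% will bring down most secreted proteins, including BGL1, and a gel might not separate such close relatives. But 84% identity does not give BGL1 a histidine tag. It would need to bind nickel by itself or travel with BGL2, and washing in 0.5 M NaCl and 2 M urea discourages loose associations. To be mistaken for the product, it would have to dominate the eluate, whereas I would expect a trace at most. Even a rough 5% would be only 5 ng per well. Mass spectrometry or a mock purification from untransformed host could confirm this, and carryover would not erase the observed separation of patients from controls.

Next I wonder whether the handling damages the antigen. Residual ammonium sulfate could weaken nickel binding, but that mainly costs yield. Urea can loosen the fold and slowly carbamylate lysines, though a fresh, cool 2 M solution should do little, and dialysis removes it along with the imidazole. The early IgM response also depends heavily on carbohydrate epitopes, which these steps should leave intact. Extensive damage would be hard to square with 70 positive patients, while a generally sticky preparation or plate should have produced many more than five positive controls.

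I would conclude that the U. reesii preparation is a useful antigen for detecting coccidioidal IgM, with about 78% sensitivity (roughly 68 to 86%) and 96% specificity (roughly 92 to 99%) in this panel at the preset cutoff. The band is very probably recombinant BGL2. A negative result would not exclude infection, since about one patient in five is missed, and the specificity would extend to other fungal infections only insofar as they are represented among the controls.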